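How can a drug suspension grow large needles while its average particle size hardly moves? Light scattering reports on the prevailing tiny crystals, and the sparse needles may settle or escape sampling. The needles, probably fed by dissolving fine particles, show up under a microscope.

Biofilm assays can be equally uninformative. Dissolving all the stain in a well adds the ring at the liquid surface to the film on the bottom. A heavy ring can hide a strong response below. In each case, the bulk of the sample speaks for a minority that is doing something else.

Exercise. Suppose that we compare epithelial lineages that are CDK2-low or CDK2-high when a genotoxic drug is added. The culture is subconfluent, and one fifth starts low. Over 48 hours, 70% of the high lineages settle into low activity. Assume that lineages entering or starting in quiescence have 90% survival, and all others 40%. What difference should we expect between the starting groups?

Solution. One starting group contains two populations, so its average will be drawn towards the commoner one. The well-surviving converts correspond to the tiny crystals or the ring, and the vulnerable, persistent cyclers to the needles or bottom film. The high group's survival is 0.7 × 90 + 0.3 × 40 = 75%. We expect a 15-point difference, although the underlying gap is 50, and might wrongly call the protection minor.

Pretreatment labels alone therefore can't test protection. Needles and rings can be recognised at the end, but these classes require a history. Image the reporter every 12 minutes, for 16–24 hours before dosing and 48 afterwards. As starting rules, count conversion when daughters hold a cytoplasmic-to-nuclear ratio at or below 0.5 from three hours after anaphase, or when the ratio falls below 0.6 without mitosis. Plot already quiescent, converting and persistent lineages separately. Then check whether p21 knockouts, which lack spontaneous quiescence, survive the drug worse than wild type, allowing for differences in vehicle.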